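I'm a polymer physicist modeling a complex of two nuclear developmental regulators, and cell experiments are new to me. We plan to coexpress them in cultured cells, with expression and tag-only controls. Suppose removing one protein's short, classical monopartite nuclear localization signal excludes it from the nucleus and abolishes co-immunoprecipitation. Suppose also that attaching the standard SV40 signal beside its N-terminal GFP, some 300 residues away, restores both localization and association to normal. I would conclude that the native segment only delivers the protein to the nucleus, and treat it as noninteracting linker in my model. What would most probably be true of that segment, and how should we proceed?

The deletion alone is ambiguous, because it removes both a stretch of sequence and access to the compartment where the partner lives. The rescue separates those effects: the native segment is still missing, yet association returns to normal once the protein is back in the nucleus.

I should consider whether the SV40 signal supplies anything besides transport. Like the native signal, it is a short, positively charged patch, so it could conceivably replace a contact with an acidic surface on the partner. Would 300 residues of separation prevent that? Distance along a chain says little about distance in space, and a short sticker can work from a new position. Because you replaced one basic cluster with another, pure delivery and delivery plus binding can both predict full rescue. The segment very probably mediates import, but it may also contribute to association.

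Can we alter it while keeping its own import function? The import receptor grips mainly the first, second and fourth residues of the signal's four-residue core. I would change only the third, making an alanine version and a milder substitution, with no SV40 attached. Image both to confirm that they stay nuclear, then compare their co-immunoprecipitation with wild type and the deletion.

Lost association in a nuclear mutant would justify an interaction term, though it would not prove direct contact or mimicry by SV40. Retained association would leave the other three residues untested. For now, keep the segment's interaction strength as a free parameter in your model.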